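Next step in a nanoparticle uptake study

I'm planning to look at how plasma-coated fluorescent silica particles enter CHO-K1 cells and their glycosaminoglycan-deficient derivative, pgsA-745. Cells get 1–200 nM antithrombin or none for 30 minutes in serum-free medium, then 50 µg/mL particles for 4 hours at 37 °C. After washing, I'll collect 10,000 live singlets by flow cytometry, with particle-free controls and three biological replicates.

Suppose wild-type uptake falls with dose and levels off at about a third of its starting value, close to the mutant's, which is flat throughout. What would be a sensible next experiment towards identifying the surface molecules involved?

My first question is whether antithrombin could simply be slowing endocytosis. To explain this result, it would have to remove about two thirds of uptake in the wild type while doing nothing in the closely related mutant. A general impairment should lower both, provided the mutant's signal is clearly above the particle-free background. The wild type also levels off just where the mutant sits, which is what I'd expect from losing a glycosaminoglycan-dependent route. I therefore think general inhibition is unlikely.

I also wonder where antithrombin acts. It could occupy cell-surface chains, or, if it stays in the medium, adsorb to the particles and mask their binding sites. CHO-K1 makes little of the 3-O-sulfated sequence that binds antithrombin tightly, so I wouldn't infer that particular motif from the inhibition. Either site of action still leaves glycosaminoglycans as the leading candidates, since the mutant implicates them independently.

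What I can't yet tell is which class matters. The pgsA-745 line lacks the xylosyltransferase activity that starts both heparan sulfate and chondroitin sulfate chains. Antithrombin's preference for heparin-like chains favours heparan sulfate, but I'd want to test that directly.

So I'd next treat CHO-K1 with heparinases I and III, chondroitinase ABC, both treatments together, or buffer, and measure uptake with and without 200 nM antithrombin, keeping pgsA-745 as the reference. I'd confirm digestion by antibody staining and keep the enzymes present during uptake, because chains are replaced over four hours. I expect heparinase to bring uptake near the mutant level and remove most of the antithrombin effect, with chondroitinase doing little. The pgsD-677 line, which lacks heparan sulfate but retains chondroitin sulfate, would give genetic confirmation. If that holds, I'd knock down syndecans and glypicans to find the core proteins involved.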